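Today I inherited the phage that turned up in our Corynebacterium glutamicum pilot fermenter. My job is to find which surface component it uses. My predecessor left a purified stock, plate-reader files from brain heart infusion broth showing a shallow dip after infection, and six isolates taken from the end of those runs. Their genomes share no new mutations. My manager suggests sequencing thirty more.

A shallow dip and unremarkable genomes are what I would get if most cells survived without being mutants. Medium can change how much receptor is exposed, and when there is too little, sensitive cells outnumber the rare resistant ones. Thirty more isolates could simply repeat that result.

So I'll begin by comparing the broth with the fermenter medium and a defined medium. Each gets exponential cells precultured in it, at 10⁵ CFU/mL, with and without one phage per cell. After 24 hours I'll divide each infected curve's area by its control's. I want a low ratio and clearing I can see.

Whichever medium delivers that stays in use for precultures, selection, three rounds of streaking and retesting. Only confirmed resistant isolates from independent cultures get sequenced, alongside the parent. Adsorption and complementation tests belong in that medium too, because a parent that barely binds phage is a useless control.

The evidence is narrow and other labs' experience is uneven, so I'll check the explanation by challenging the six old isolates under the clearing conditions.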